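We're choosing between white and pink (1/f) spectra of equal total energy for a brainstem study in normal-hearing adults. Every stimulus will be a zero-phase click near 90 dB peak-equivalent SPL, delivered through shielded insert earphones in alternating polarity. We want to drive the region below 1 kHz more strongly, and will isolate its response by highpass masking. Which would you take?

Electrical artefact is the usual worry, and your shielding and alternating polarity address it.

You would be strengthening an input that leaks into other channels. This can be costly if the leak is also moved out of step with those channels' own input.

That is probably why loud chirps shrink the basal response: low frequencies reach the base ahead of the high ones. Pink weighting increases the loss without raising percentage apical gain, so it reduces chirp benefit even for wave V.

But the loss requires a sweep, and your zero-phase clicks launch all frequencies together. With no imposed stagger, you can choose simply by where the energy goes. Take the pink click, which puts more of it below 1 kHz, and isolate that region as planned with spectrally matched noise highpass-filtered at 1 kHz.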